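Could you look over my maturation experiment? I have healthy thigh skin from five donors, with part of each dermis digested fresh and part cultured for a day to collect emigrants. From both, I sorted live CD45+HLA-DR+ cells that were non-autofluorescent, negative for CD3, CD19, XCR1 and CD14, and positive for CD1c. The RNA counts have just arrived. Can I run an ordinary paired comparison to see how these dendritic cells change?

Yes, you can. The design would worry me if you had collected total CD14+ cells. In healthy dermis, that gate holds CD1c− macrophages that remain in the tissue alongside CD1c+ dendritic cells that leave it. The missing macrophages then imitate a maturation response, unless you take CD14+CD1c+ cells from each preparation.

Your cells, however, are CD14−CD1c+ on both sides. They are cDC2, and those macrophages were outside your gate from the start, so you have no reason to sort again.

Begin with routine library quality checks and a principal component plot. Then give the raw counts to DESeq2 or edgeR, include donor as a blocking factor, and test migrated against digested with correction for multiple testing. If you have spare cells, confirm that surface CD80 and CD86 rose.

Reports on how dermal subsets behave are mixed, so look through your saved plots to verify that CD14 separated cleanly in each donor. When you write up, mention that digestion can itself induce maturation transcripts and that the contrast includes other effects of a day in culture.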